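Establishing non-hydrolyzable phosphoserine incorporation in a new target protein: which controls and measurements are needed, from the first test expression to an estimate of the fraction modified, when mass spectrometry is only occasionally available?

I would use Phos-tag gels of purified protein as the routine assay and save mass spectrometry for validating them. Assuming expression in E. coli:

1. Use a host intended for the analog (nhpSer), typically a serC knockout with SerB overexpression, because cellular phosphoserine competes for the synthetase. Give the target a C-terminal tag to exclude truncated products.

2. In 25 to 50 mL cultures, express wild type, the amber mutant with and without analog (or its biosynthetic pathway), and an amber GFP reporter. Make the authentic phosphoserine version separately in a serB knockout as a standard.

3. Compare total, soluble and purified fractions by ordinary SDS-PAGE. Full-length protein shows readthrough, but does not identify the residue. If the reporter works and the target fails, try 18 to 22 °C or a SUMO fusion.

4. Run about 1 µg each of the serine, phosphoserine and nhpSer proteins, plus a mixed lane, on Phos-tag. Start with 50 µM reagent, 100 µM manganese chloride and 8 to 10% acrylamide, using EDTA-free samples. The nhpSer form can run far above phosphoserine and turn diffuse on long runs, so start with 100 to 120 minutes at 25 mA on an 8% gel, even if serine and phosphoserine co-migrate. Spacing may vary with protein and gel, so adjust using your standards. Resolve phosphoserine from serine on a second, longer gel. If the standards still do not separate, try 25 and 100 µM reagent or the zinc Bis-Tris system.

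5. Treat all three with lambda phosphatase alongside mock reactions. The phosphoserine standard should collapse completely to the serine position on the longer gel, while nhpSer stays shifted on the short one.

6. Estimate the fraction modified from the short run, as the analog-dependent upper band after phosphatase divided by total full-length signal. Use Coomassie at two or three unsaturated loadings, since blots under-represent shifted species. Unshifted material can include glutamine or other misincorporated residues.

7. When instrument time comes, submit wild type and the phosphatase-treated prep. Expect +78 Da relative to serine, against +80 Da for phosphoserine, a difference easily missed by intact mass. Confirm the site once by peptide MS/MS.

Freeze aliquots of that validated batch to run beside every later prep, and repeat the mass measurement if the band pattern changes.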